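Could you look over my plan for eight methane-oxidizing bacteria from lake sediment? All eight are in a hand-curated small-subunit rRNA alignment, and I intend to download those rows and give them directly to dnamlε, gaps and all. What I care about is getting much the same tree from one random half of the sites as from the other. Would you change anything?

I would keep your choice. I would advise treating gaps as missing if you wanted branching order from ClustalW output, since its errors remove the indel model's edge on small simulated trees, even for close relatives. But you are using curated rRNA, where modeling indels makes trees from different sites agree better. Preserve the downloaded columns, halve them at random many times, and record how many branches each pair of trees shares. Describe that figure as consistency, which is distinct from accuracy, and go ahead with dnamlε.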